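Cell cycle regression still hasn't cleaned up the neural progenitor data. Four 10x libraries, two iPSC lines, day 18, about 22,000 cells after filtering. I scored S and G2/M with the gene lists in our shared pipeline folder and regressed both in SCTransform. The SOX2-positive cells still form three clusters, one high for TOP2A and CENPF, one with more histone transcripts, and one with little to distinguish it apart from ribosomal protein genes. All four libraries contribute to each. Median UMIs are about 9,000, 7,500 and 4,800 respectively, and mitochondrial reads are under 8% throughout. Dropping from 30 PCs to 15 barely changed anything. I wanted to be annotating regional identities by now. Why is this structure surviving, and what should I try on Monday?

Most likely you're seeing G2/M, S and shallower G1 cells. Regression removes only each gene's linear relationship with two scores, so nonlinear structure survives in the leading PCs. Standard lists also omit most replication histones. The third cluster could additionally reflect poor capture, which low mitochondrial reads don't exclude.

On Monday, first plot both scores by cluster. If the TOP2A cluster isn't clearly highest for G2/M, check the shared lists for wrong species or outdated symbols and rescore on log-normalised RNA with cc.genes.updated.2019. Confirm that clustering used the regressed assay.

Then subset the progenitors and remove cycle genes, replication histones and ribosomal protein genes from the variable features. Also drop genes correlating with either score above about 0.3, sparing patterning genes, and recluster on 20 PCs. If the third cluster persists, downsample to about 4,500 UMIs. Merging implicates depth, while persistence with low MALAT1 and few intronic reads suggests cytoplasmic debris to remove.

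You can start annotating regardless. Plot FOXG1, OTX2, PAX6, EMX2, NKX2-1, EN1, GBX2 and HOX genes, split by line. If regional differences recur within each cluster, cluster on a patterning gene panel or map to a fetal brain reference. If they're uniform, you probably have one regional identity, with cycle the main variation left, so merge the three and label them together.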